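Antibodies to hydroxymethylcytosine are meant to find that modified base wherever it lies in DNA. I read that one binds well when the cytosine on the other strand is methylated, yet hardly at all when it is plain. Nobody knows why.

Antithrombin, used to reveal 3-O-sulfate groups on cell-surface sugars, is selective too. It needs particular surrounding structures, so a knockout can lose all staining and keep most of those groups. In both cases, what I'd call a total really covers only certain contexts.

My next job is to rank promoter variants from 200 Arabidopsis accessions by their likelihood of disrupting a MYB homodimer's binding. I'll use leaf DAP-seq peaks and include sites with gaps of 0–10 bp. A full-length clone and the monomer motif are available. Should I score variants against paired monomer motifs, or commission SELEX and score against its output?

Paired motifs assume that my target looks the same whatever sits beside it, and wherever that fails I'll see nothing. They would be my antithrombin, picking out conventional sites and leaving the rest unscored. A damaging variant in an unrecognized half would be ranked harmless.

I'll commission SELEX. With gaps of 0–1 bp, some MYBs prefer quite different bases in one half, so two consensus copies can miss their most frequent dimeric site. Even close paralogs differ, so I need this protein's own matrices, learned from long random inserts with neither half fixed. Before ranking anything, I'll compare hits in real and shuffled peaks, then change the informative bases in each altered half. I'll trust that half for scoring only if the matches fall sharply.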